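Mutating binding sites in an enhancer is supposed to reveal which factors drive it. A silent mutant can deceive, though: the lost factor may merely have kept a repressor in check. Only when the repressor's sites are also removed does the enhancer show that it still works.

Yeast display is supposed to present a receptor's outer portion for binding tests. Copying the annotated region faithfully can include a hydrophobic tail that ruins the signal, probably by trapping the protein inside the cell. A shorter version does better.

Each poor result reflects something retained.

**Exercise**

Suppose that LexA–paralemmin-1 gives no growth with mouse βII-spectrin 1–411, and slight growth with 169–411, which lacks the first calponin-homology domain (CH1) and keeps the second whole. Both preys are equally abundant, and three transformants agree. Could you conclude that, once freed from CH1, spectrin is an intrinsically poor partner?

**Solution**

No. That treats one deletion as having cleared all interference, when a surviving segment can still conceal the remainder's ability. The first helix of CH2 stands where the repressor sites and the tail stood, and would make you underrate the interaction. Unlike the tail, it belongs to the fold and probably masks a site, so normal abundance offers no reassurance.

Include a prey that starts within CH2. Deleting sixteen more residues, to give 185–411, turns the barely detectable signal into growth at 100 mM 3-aminotriazole. Compare it with 169–411 across 0–200 mM, including 1, 2, 5 and 10 mM, and report the tolerances as a ranking rather than as affinities.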